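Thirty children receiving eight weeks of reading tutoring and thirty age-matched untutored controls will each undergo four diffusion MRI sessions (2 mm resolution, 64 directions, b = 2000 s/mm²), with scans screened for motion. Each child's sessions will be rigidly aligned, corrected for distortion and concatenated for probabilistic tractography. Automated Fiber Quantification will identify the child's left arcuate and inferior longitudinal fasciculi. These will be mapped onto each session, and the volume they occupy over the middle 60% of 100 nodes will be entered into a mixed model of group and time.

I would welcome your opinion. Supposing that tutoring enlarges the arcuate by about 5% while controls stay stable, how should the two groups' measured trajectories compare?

The deciding question is where a change between sessions could enter the volume measurement. Each child's four scans are concatenated before tractography, so there is one set of streamlines and one arcuate per child. That bundle reflects a blend of the anatomy at all four visits. It is then mapped back onto each session through a rigid alignment, which can rotate and translate it but cannot alter its size.

The volume over the middle 60% of nodes is therefore the volume of the same object, measured four times. This arrangement works well for fractional anisotropy or mean diffusivity, because those values are sampled afresh from each session's images. Volume belongs to the streamlines themselves, and these are shared. The loss is essentially complete, so a larger enlargement or a larger sample would not rescue it.

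Small differences could still appear if the bundle is counted on each session's voxel grid, since head position changes which 2 mm boundary voxels it touches. These would reflect positioning and resampling, with no relation to growth. Some enlargement could also enter the pooled bundle, making tutored children's arcuates perhaps 2 to 3% larger as a rough ceiling for steady growth. That offset would appear equally at every visit, including baseline, and would probably be lost among much larger differences between children.

Both groups should therefore show flat, parallel trajectories, with no real group-by-time interaction in either tract, despite the true 5% arcuate enlargement. That null result would say nothing about whether tutoring changes volume. To measure it, tractography and segmentation should be run separately for each session with identical settings and seeding, or a within-child template should be registered nonlinearly to each session and its Jacobian integrated over the tract. The controls' repeat scans would then show whether 5% is detectable above measurement noise.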